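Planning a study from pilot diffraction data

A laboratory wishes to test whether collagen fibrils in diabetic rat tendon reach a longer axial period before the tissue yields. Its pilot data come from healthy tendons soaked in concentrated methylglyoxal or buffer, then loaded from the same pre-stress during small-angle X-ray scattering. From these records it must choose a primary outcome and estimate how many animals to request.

The outcome must be settled before any power calculation. Percentage strain is tempting, but methylglyoxal can reduce the starting period, D₀, by 1–2 nm, much of a native fibril's extension to yield. A study powered on strain may therefore be sized merely to detect initial shortening.

Begin by comparing pilot D₀ values. If they differ appreciably, plot stress against absolute D and extract D at 0.2% offset tissue yield, resolving split peaks with two Gaussians. Partition the treated-minus-control difference as

Δextension = ΔD_yield − ΔD₀.

Estimate each term and its confidence interval, allowing for batch. Make D_yield the primary outcome, and calculate animal numbers from its between-animal standard deviation and the smallest difference worth detecting. Plan also to report stiffness, the maximum slope of smoothed fibril stress against D in MPa/nm, with percentage strain as a supporting measure.

Evidence for the shortening rests on small groups and concentrations far above physiological levels. Measure D₀ in the diabetic tissue itself before assuming that the pilot effect will carry over.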